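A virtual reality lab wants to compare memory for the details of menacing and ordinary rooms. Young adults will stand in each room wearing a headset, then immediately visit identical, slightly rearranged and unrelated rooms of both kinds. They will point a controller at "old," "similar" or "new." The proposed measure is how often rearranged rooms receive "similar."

Why could this measure mislead?

In young adults tested immediately on pictured scenes, scoring "similar" favors emotional scenes, while scoring "new" favors neutral ones. If headsets behave likewise, scoring would pick the winner.

What should be calculated?

Report two differences in response rates per person and category: "similar" to rearranged minus unrelated rooms, and "new" to rearranged minus identical rooms.

What if they disagree?

Neither is established as better, so call the result dependent on scoring. Before ranking categories, try making fresh participants choose between each original room and its rearrangement.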